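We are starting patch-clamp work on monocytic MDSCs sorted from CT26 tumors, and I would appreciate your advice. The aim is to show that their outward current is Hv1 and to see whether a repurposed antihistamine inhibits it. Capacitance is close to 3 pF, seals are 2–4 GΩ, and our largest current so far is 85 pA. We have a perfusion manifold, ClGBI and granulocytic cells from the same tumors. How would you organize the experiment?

The usual approach is to give repeated long steps and keep only cells with sizable currents and near-Nernstian tail reversal. That would probably discard many of your genuine recordings, because residual leak rivals such small tails and draws their reversal toward zero. These cells also appear to tolerate long steps badly. Use ramps, which visit strongly activating voltages only briefly.

1. Prepare strongly buffered solutions of impermeant ions, with the pipette at pH 6.2 and the bath at 7.4.
2. Set holding to −80 mV. Every 10–15 seconds, ramp from −60 to +150 mV over two seconds.
3. Correct each sweep separately. Fit aV + b from −60 to −30 mV, verify that the segment is straight and below threshold, and subtract the line from the whole trace. Your poorer seals pass about 70 pA near the top, almost as much as your best signal.
4. Take the mean corrected current near +145 mV from two or three stable sweeps.
5. Perfuse pH 6.4, 6.2 and 5.7, then 7.4 again. Expect a reversible decline, with threshold moving up from around −15 mV by roughly 40 mV per unit. Save step families for quantifying that shift.
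6. Apply the antihistamine at pH 7.4 until its effect levels off. Report I(drug)/I(baseline) alongside time-matched vehicle, using few concentrations per cell.
7. Add 200 µM ClGBI at the end, since washout can take over 30 sweeps. Expect roughly 75% inhibition, which supports identity but cannot prove it alone.

Accept recordings with steady leak and baseline, current well above subtraction error, and a reversible pH response. These rules are reasoned suggestions, and the numbers derive from one tumor model, so set limits from your own pilot noise and drift.

Measure reversal in the granulocytic cells, with and without drug. A weak base could raise internal pH and imitate block, though this check is indirect. Ramps also cannot separate block from slowed or shifted gating.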